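Formaldehyde, added before yeast cells are broken, can keep a protein in the stress granule pellet when it would otherwise be missing. From my reading, its association after mild heat is probably too frail to survive lysis, although the standard markers hold on without help.

I have also been reading about proteins that pair through opposite charges. Ordinary low-salt buffer can screen them enough for a gel filtration column to separate them, so they seem not to bind. What links the cases is that the workup discards the evidence.

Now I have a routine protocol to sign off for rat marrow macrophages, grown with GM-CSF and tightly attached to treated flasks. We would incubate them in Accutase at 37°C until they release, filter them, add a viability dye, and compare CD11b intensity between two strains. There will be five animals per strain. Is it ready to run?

I notice that an exposed component must outlast an open-ended treatment. Harsh or lengthy processing removes susceptible things first, making them seem rarer than they were. Detachment is my lysis or column, and CD11b is what might go missing. If one strain clings longer, it gets more digestion and could falsely appear to express less. Neither fixation nor lower salt follows from the analogy, since my concern is an enzyme.

It needs a pilot. On mouse GM-CSF macrophages, warm Accutase lowers CD11b staining, probably proteolytically, and ten minutes at room temperature does not. For rat cells this is only a suspicion. I will try ten timed minutes at room temperature followed by gentle scraping, against 15 minutes in EDTA on ice and scraping, in both strains. If live-cell intensity is lower after Accutase by more than replicate variation, I will shorten the digestion or adopt EDTA.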